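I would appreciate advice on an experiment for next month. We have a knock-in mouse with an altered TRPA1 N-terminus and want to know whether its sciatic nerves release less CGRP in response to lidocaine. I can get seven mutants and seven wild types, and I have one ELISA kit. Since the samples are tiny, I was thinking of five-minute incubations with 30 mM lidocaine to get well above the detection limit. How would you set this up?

Use 10 mM for every nerve. Going to 30 mM actually lowers wild-type release, and it adds secretion that needs neither TRPA1 nor TRPV1 and comes partly from internal calcium stores. Your groups could look identical even if the mutant channel were dead. At 10 mM, expect a strong wild-type signal and a fall of more than 90% if TRPA1 is nonfunctional.

Make synthetic interstitial fluid with 1.5 mM calcium, gas it with carbogen, and add lidocaine hydrochloride monohydrate to one portion at 2.89 mg/mL. Check that the pH is 7.4. Keep everything at 32°C. Rinse the nerves for half an hour, then move each through two plain baths, the lidocaine bath and a last plain bath, allowing five minutes apiece. Do not restimulate, as responses can desensitise.

Calculate bath three minus bath two, and compare genotypes by Mann–Whitney test with one value per mouse. A smaller drop would suggest partial impairment. Only two concentrations are well characterised, so validate any alternative by confirming that it fails in double-knockout nerves.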